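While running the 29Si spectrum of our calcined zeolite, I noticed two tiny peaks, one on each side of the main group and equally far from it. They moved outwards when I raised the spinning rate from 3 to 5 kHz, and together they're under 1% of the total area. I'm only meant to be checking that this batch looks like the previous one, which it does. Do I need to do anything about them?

No, they're just spinning sidebands, and they are perfectly normal. They appear on either side of the real signal, separated from it by the spinning frequency, which is why they moved outwards when you went from 3 to 5 kHz. An impurity peak would have stayed at the same chemical shift.

At under 1% of the total area, they make no difference to your comparison. Note the spinning rate, label them as sidebands (an asterisk is usual if the spectrum goes in a report), and record that the batch matches the previous one. For future batches, using the same spinning rate and recycle delay each time will make the spectra easy to overlay.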